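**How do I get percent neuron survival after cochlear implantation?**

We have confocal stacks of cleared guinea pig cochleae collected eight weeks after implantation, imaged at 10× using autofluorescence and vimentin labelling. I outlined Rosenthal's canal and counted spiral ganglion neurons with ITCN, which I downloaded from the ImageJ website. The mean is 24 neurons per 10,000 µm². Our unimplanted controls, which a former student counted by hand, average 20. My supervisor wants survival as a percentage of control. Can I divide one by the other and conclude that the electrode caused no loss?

**Best answer**

Hold off on dividing, because your two densities are probably on different scales. There are two versions of ITCN. The one on the official ImageJ website reportedly has no detection threshold setting and runs at 0.0. It finds about 1.6 times as many neurons as a person does, probably by accepting weak intensity peaks as cells. That is enough to hide a substantial loss.

1. Open the plug-in and look for a threshold field. If there is none, assume your counts were made at 0.0.
2. Install the version from the Center for Bio-Image Informatics at UC Santa Barbara and set the threshold to 0.1. This is the step that matters most. Start with a 17 µm cell diameter and an 8.5 pixel minimum distance, adapted to your pixel size.
3. Recount Rosenthal's canal in about five mid-modiolar sections per region, leaving out any shadowed by the electrode. Process the controls identically if you still have their images.
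4. Calculate density as 10,000 × count / area in µm².
5. If recounting is impossible, multiply the values obtained at 0.0 by 0.63. Leave hand counts and counts made at 0.1 as they are.
6. Have someone count a subset of identical areas from every turn by hand, blind to the automated results. Divide the manual total by the automated total, and prefer that factor to 0.63. Use a separate factor for each turn if you report regional survival.
7. State the plug-in's source, the threshold and any correction in your methods.

For your data, 24 × 0.63 is about 15, so apparent survival falls from 120% to roughly 75%. Treat that as provisional until you have done step 6, since the factor rests on little evidence and gives only a rough whole-cochlea mean.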